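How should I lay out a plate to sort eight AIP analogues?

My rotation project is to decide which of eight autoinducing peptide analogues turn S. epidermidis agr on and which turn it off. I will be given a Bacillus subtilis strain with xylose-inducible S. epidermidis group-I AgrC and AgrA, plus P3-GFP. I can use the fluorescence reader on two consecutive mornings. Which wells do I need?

Give every analogue two sets of wells, because some native inhibitors activate this strain alone and the rest look inactive. Use 1 µM analogue with and without 200 nM S. epidermidis AIP-I, in tryptic soy broth with 0.01% xylose, and read at 24 hours. Check your window first from uninduced, induced, and induced plus AIP-I controls. Anything that pulls the signal below AIP-I alone is inhibiting in this reporter, even if it glows by itself. Confirm your apparent activators in an S. epidermidis reporter before presenting them as such.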